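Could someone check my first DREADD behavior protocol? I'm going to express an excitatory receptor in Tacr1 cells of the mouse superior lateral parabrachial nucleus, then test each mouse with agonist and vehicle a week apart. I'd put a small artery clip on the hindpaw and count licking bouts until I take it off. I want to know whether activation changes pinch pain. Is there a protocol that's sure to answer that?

Make two changes: time the paw shaking, and keep recording after you take the clip off. Activating these cells gives fewer licking bouts during the pinch, just as silencing them does. But activation nearly doubles shaking and produces minutes of licking afterward, whereas silencing leaves hardly any licking or shaking. Your current plan could make a stronger reaction look like pain relief.

Here's how I'd run it.

1. Give half the mice agonist first and half vehicle first, so clip experience is balanced.
2. After injecting, film a baseline to see whether treatment triggers licking or shaking by itself.
3. Leave the clip on for 60 seconds, and under no circumstances more than 70.
4. Unclip and film for the same length of time in every session. Try five minutes, and confirm that vehicle mice recover within it.
5. Hide the treatment labels. Score shaking seconds, licking seconds, licking bouts, escape attempts and freezing separately before, during and after the pinch. Check that movement is normal.
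6. Read the measures together. If there are fewer bouts but no less time spent licking, give both numbers.
7. If pinch licking drops while shaking or later licking rises, add a 10% mustard oil hindpaw challenge and an open field for arousal. Activation should at least double mustard oil licking. Don't lean on 2% formalin, where activation leaves licking unchanged.

Is it sure to answer your question? No. It will show whether the bout count is misleading you, but it won't tell you why. The mice might hurt more, or they might be trying harder to throw off the clip, given that activation makes them hypervigilant and eager to escape. That remains unsettled, and the follow-up tests add evidence without guaranteeing a verdict.

Run the expanded protocol anyway. If shaking or later licking goes up, write "heightened response to pinch." Use "analgesia" only if licking and shaking both go down, nothing replaces them and the mice still move well.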